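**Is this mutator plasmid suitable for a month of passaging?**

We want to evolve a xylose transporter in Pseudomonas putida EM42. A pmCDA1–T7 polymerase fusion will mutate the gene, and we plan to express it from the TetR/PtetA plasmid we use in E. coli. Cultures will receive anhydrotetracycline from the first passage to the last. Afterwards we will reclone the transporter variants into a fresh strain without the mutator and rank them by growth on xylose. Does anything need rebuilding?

**Best answer:** You can use what you have. The trouble with transferring these plasmids arises when an experiment needs mutagenesis to wait or stop. There is a TetR/PtetA cassette that obeys its inducer in E. coli yet runs almost constantly in an EM42-derived strain, even on a low-copy backbone. When it drives a highly active deaminase fusion, plenty of mutations appear without inducer.

Experience differs from lab to lab, and other Tet designs are inducible in this species. Anyone planning a mutagenesis pulse or an unmutated, uninduced control should therefore test their own cassette and backbone in their own strain, comparing GFP output and mutant frequency with and without inducer.

Your cultures, though, get inducer at every passage, and you score the variants in cells that lack the mutator. No step relies on the promoter being off. An always-on cassette is workable for that kind of continuous evolution, and an inducible one would be kept on by your medium anyway.

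Keep the plasmid, start passaging, and rank the recloned variants against the parental transporter.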